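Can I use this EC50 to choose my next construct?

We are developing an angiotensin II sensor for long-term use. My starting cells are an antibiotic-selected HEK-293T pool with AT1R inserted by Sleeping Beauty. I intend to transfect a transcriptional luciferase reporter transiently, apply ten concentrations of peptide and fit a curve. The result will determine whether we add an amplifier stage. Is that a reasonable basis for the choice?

Yes, it is. The misleading case arises when AT1R and the reporter are both delivered transiently to HEK-293T cells. That arrangement gives an EC50 upwards of a hundred times higher than a selected pool with the receptor integrated, and it can persuade people to amplify or abandon a perfectly usable sensor.

Your starting cells already have the receptor integrated and have been through selection. The sensitivity gain is present in such a pool even when the reporter arrives by transient transfection, so you have no need to integrate the reporter before trusting the curve. Nor do you need single-cell clones first, as the pool provides almost all of the EC50 improvement.

You can do the experiment in the normal way.

1. Seed the pool evenly and transfect the reporter, using the same amount of DNA in every well.
2. Spread your ten concentrations so that they cover the baseline, the subnanomolar region and the upper plateau. Include the concentrations your application must detect, and add vehicle wells.
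3. Treat replicate wells, keeping the medium and incubation time the same throughout, and read the luciferase.
4. Fit a sigmoidal curve to signal against log concentration. The EC50 is the concentration at which the signal lies halfway between the fitted bottom and top.
5. Repeat the run to see how much that estimate varies.
6. Compare the signal at your target concentrations with vehicle. An EC50 is not a detection limit, and cells can give a useful response below it.

If the pool gives the signal you need at those concentrations, keep the simple design. If it falls short, you have a sound reason to consider the amplifier. Go ahead with your transfection and choose the next construct from that curve.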